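Anyone stretching tendon would naturally assume that a larger percentage extension means the collagen reached a longer spacing. After treatment with methylglyoxal, though, the fibrils start shorter. They can stop at just the same spacing as controls and still appear far stretchier.

An immunologist might similarly assume that one protein fragment can't affect the total amount of MHC, the molecule displaying it. Yet degrading an abundant protein can lift that total, probably by easing a shortage of fragments, and normalizing to it hides some of the response. In each case, the intervention has reached the thing we measure against.

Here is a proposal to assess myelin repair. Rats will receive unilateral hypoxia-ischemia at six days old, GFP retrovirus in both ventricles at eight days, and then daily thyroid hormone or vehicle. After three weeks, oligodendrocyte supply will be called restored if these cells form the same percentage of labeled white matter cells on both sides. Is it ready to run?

Ask what that percentage is measured against. The labeled pool, like the tendon's starting spacing, is defined after the damage, and like total MHC it can move along with the numerator. When both fall together, the fraction looks perfectly healthy. We could declare full repair in a hemisphere that is badly short of new oligodendrocytes.

And the pool is smaller. Virus given two days after this injury labels fewer cells on the damaged side, probably because its main targets, dividing progenitors, are depleted even while resistant stem cells multiply.

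So amend the plan. Add a harvest 48 hours after injection to estimate the early deficit. At the endpoint, find the injured-to-contralateral ratio of labeled white matter cells separately for hormone and vehicle, since the hormone might alter it too. Multiply each by the corresponding ratio of oligodendrocyte fractions, and judge restored supply on those counts, with the percentages alongside.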